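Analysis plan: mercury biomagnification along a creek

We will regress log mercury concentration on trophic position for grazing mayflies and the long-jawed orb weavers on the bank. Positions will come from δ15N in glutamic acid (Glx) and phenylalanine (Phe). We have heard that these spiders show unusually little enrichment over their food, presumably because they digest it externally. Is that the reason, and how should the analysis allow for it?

These spiders appear to widen Glx−Phe by far less than the usual 7.6‰. The cause is unsettled, with external digestion, guanine accumulation and protein-rich food all candidates. Whichever applies, the standard equation probably puts them about three quarters of a level too low, exaggerating any mercury increase per level.

We will keep that equation for the mayflies. With f as the algal share of dietary protein, the baseline is β_mix = 3.4f − 8.4(1 − f). Before fitting the regression, we will give spiders their own step, at a working value of 1.89‰:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64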